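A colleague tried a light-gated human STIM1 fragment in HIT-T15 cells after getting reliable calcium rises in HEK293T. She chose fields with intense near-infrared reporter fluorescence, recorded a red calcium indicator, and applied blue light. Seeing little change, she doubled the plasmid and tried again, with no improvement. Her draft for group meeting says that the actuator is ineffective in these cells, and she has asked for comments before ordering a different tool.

The conclusion is premature, because both attempts favored high expression. In HIT-T15, an actuator working through endogenous Orai can give its weakest responses in the brightest cells. Choosing intense fields and doubling the plasmid may both have hidden a working tool.

The most useful next experiment compares the original construct with one expressing the actuator and human Orai1 from a single transcript. She should choose fields without favoring brightness and retain weakly positive and nonresponding cells. For each cell, she should measure an unstimulated F0 and calculate (F − F0)/F0 about 100 seconds after light onset. She should then plot both quantities against reporter intensity and test the correlations two-sided. The baseline plot helps reveal whether a large denominator contributes.

She should expect declining responses with the actuator alone, and restored, roughly level responses with the channel. Lowering the DNA is the alternative if she wants to study native Orai.

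The mechanism remains unsettled, and the pattern is not established in primary β-cells, so her revised claim should stay specific to this line.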